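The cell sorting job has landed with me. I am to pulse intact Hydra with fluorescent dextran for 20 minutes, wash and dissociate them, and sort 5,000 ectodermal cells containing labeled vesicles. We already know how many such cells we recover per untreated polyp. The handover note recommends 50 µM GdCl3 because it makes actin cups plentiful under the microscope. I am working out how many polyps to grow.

The sorter will select cells that retained dextran, so an open cup contributes nothing. Cups can become plentiful by lasting longer or failing to close, and gadolinium gives no detectable gain in filled vesicles by microscopy after this pulse. I have no grounds to expect a richer sort. I will grow 5,000 divided by our untreated recovery of positive cells per polyp. Since the uptake evidence is thin, I will also sort treated and control samples side by side, and reduce numbers only if independent preparations show better recovery.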